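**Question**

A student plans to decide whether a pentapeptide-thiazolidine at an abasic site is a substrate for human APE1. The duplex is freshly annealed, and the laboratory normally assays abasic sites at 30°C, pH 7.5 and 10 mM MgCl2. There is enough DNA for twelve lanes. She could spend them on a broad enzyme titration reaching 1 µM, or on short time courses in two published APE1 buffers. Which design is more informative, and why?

**Model answer**

The titration varies the amount of catalyst while retaining an environment selected for another substrate. When candidates have different optima, such a test partly measures how well each suits that environment. Enzymes that degrade plant cell walls illustrate this, since one that destroys leaf tissue in acid can do almost nothing at neutral pH. Here the adduct is probably the candidate out of its range. If it behaves like a shorter peptide adduct, as the estimates below assume, it would remain nearly intact throughout the titration, and the large enzyme excess would make resistance seem proven.

The time courses are better, provided that she chooses the right pair of buffers. One should be her standard, and the other the nucleotide incision buffer, at pH 6.8 with 0.1 mM MgCl2. Magnesium is the more important difference, although the reason is unknown, so she must allow for any EDTA in her stocks.

She should use 20 nM APE1, which saturates the slow adduct reaction, and sample at 0, 10, 20 and 40 minutes. About half should be cut by 20 minutes in low magnesium. The remaining lanes can hold enzyme-free and ordinary abasic controls. Labelling the 3′ end will let her confirm direct incision, because a fragment still bearing the peptide runs more slowly than the ordinary abasic product.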